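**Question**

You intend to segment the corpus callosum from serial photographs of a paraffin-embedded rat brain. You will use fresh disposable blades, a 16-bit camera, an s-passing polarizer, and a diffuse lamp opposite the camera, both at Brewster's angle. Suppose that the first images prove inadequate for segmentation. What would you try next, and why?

**Model answer**

The setup accepts the specular reflection at full strength. Such light is governed by the condition of a surface, and probably conceals subtler differences between the substances there. In this case knife marks on the wax would dominate, with callosum and cortex looking much alike. It would be easy to blame the tissue processing and discard a usable brain.

I would change the lighting first, because exact Brewster alignment gives weak tissue contrast and a small offset restores it. Leaving the camera and polarizer in position, I would raise the lamp a few degrees, directed down at the block, and compare several settings on one face. Excessive offset exposes underlying tissue, so I would choose the sharpest distinction with negligible show-through, despite residual marks. After fixing the lamp, I would locate the callosum anatomically and reset any threshold, as gray and white may have exchanged brightness.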